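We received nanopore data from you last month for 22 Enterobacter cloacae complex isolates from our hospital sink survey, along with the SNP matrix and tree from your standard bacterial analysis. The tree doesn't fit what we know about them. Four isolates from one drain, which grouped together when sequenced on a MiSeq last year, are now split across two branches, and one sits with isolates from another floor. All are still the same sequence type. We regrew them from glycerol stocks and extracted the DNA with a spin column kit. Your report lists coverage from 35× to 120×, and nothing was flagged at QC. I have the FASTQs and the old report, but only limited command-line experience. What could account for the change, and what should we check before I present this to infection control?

My best bet is systematic basecalling error at methylated sites, which can add enough false SNPs to rearrange near-identical isolates while passing QC. Next come analysis differences, such as a distant reference, unmasked mobile elements or real SNPs dropped by the variant caller, then a sample swap or mixed stock, particularly for the isolate grouping with another floor. Regrowth alone should add very few mutations.

First, compare the old and new SNP distances for those four. If they barely changed, the branching may simply be poorly supported. If they grew, especially in isolates near 35×, suspect artefacts.

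Ask us to confirm the basecalling model and inspect the reads at the separating SNPs. Strand disagreement at a recurring motif suggests methylation, which calls for masking those sites and, if the raw signal was kept, repeating basecalling with a current SUP model. Clustered SNPs call for a same-ST reference with mobile elements and recombination masked. A SNP clear in the reads but missing from the matrix points to the caller. Clair3's `--haploid_precise` setting, for example, can discard real SNPs it mistakes for mixed calls, so ask us to add a second caller and recount both callers' sites in every isolate. Two alleles on both strands suggest a mixture, while a clean match to the other floor suggests a swap or a second strain in the stock. For either, restreak and sequence single colonies.

Send the MiSeq FASTQs if you can get them, since comparing each isolate with its earlier self is the most direct test. Failing that, resequence the four and their new neighbours on Illumina. Meanwhile, tell infection control that spread between floors is unconfirmed.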